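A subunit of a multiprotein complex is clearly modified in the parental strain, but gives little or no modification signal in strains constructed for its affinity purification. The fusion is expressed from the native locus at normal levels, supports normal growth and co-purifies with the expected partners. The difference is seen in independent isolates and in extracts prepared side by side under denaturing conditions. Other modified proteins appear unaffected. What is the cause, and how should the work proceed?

The likeliest cause is that the tag interferes with modification of the subunit, so leave it untagged and purify it through a tagged partner. A tag may block the enzyme's docking site, even far from the modified residue, mask a nearby residue or remove a required free terminus, as in N-terminal acetylation or C-terminal methylation and prenylation. Normal growth and assembly don't exclude this, because many modifications are dispensable in laboratory conditions. Independent isolates argue against a stray mutation, and denaturing extraction makes loss during handling unlikely.

Two alternatives deserve a check. The modification may be present but poorly detected, especially if the antibody's epitope adjoins the fusion junction. Alternatively, all isolates may share another change, such as a selection marker affecting a neighboring gene or a purification host with a different genetic background.

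I would pause preparative work with these strains and proceed as follows:

- In the parental strain, tag a stable partner that recovers the subunit well and whose fusion migrates away from it. Purify under native conditions and read the untagged subunit's band, confirming its identity by mass spectrometry.
- Check the original strains' history and sequence across the junction, confirming that no terminal residues were lost. If the host differs from the parental control, test it untagged.
- Compare parental, original and new strains in denaturing extracts, normalizing modification to total subunit at each expected size. Include a site or enzyme mutant if available. Protein A tags bind IgG, so they can distort both measurements.
- If detection remains in doubt, compare tagged and untagged subunit by mass spectrometry, making sure that the relevant peptide is covered.

If no partner is suitable, use an antibody against the native subunit, or move the tag to the opposite end, keeping the native promoter and removing the marker. You can also try a small tag such as FLAG or Strep-tag II with a flexible linker, but even a short epitope may suppress modification, and it won't restore a required free terminus. Recovery to the untagged level gives you a usable strain. If neither tag works, restore the untagged locus, since continued absence would implicate the background.

A partner's tag can also have effects, so confirm the modification in both extract and eluate before scaling up, and revisit any activity measurements made with the original fusion.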